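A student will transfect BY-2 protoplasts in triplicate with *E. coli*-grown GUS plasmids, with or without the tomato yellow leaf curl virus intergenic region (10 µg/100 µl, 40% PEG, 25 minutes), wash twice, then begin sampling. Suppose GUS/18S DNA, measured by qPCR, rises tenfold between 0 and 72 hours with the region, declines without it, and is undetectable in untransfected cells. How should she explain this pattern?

Let's start with what we are counting. This is GUS DNA relative to host DNA, so promoter activity in the intergenic region would not by itself raise the signal.

Could leftover input explain it? Ten micrograms is roughly a trillion plasmids, and two washes will leave plenty. But that DNA is already counted at time zero and can only persist or decay, so it would tend to mask an increase.

Could the ratio rise without new DNA? We would need to lose about 90% of the 18S while sparing the plasmid, or make the plasmid ten times easier to extract or amplify. Cell death or relaxation of supercoils should affect both constructs similarly, yet the control declines. Greater stability alone would only slow that decline.

So our likeliest explanation is that the intergenic region supports net plasmid replication in the protoplasts, while the plasmid lacking it is degraded or diluted. The region contains the viral origin, but normal rolling-circle replication needs viral Rep, and none is supplied here. As described, the result points to copying by host factors, which is unusual enough to confirm directly. We would repeat the qPCR across DpnI sites after digestion: the bacterially methylated input will be cut, whereas newly made DNA should resist and accumulate only with the region.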